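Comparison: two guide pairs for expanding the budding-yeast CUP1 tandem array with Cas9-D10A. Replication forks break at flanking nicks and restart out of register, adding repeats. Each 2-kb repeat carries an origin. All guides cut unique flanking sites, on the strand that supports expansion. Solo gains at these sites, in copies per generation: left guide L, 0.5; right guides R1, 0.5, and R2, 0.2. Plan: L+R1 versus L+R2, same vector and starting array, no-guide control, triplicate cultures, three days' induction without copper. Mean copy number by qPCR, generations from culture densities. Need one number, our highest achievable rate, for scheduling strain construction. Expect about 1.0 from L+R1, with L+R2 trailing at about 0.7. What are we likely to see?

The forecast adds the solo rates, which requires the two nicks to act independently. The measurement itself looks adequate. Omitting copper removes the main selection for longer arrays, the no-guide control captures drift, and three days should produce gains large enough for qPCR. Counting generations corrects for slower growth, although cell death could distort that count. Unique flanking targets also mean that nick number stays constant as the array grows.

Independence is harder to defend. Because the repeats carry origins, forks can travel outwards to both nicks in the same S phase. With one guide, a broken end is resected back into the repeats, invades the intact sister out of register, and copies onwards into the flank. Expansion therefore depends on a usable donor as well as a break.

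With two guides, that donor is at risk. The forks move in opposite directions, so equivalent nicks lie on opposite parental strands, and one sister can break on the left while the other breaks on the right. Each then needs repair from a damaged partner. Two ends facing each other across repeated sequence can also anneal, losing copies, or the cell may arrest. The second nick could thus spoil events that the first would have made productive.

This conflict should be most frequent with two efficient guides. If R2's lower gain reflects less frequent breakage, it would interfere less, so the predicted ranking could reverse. The remaining issue is whether L+R2 merely escapes a penalty or actually benefits from its second nick. That matters for scheduling, because the first would leave it near 0.7 while the second could put it far above either forecast. Solo measurements contain no information about such cooperation.

Here the forecast has to lean on what has been measured for such pairs, because it cannot be calculated. A moderate partner commonly amplifies a strong guide, to about double the additive expectation or beyond. Matching two strong guides generally disappoints, sometimes giving no expansion. The examples are few and depend on context, and damage to both sisters has not been proved to cause the difference.

I therefore expect L+R2 to lead at something like 1.5 copies per generation, with L+R1 under 1.0. The planned triplicate comparison will expose that reversal, and running L, R1 and R2 singly beside it will test the departure from additivity under identical conditions. Treat L+R2 as the intended construction pair, and quote its observed rate once the qPCR confirms the ranking.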